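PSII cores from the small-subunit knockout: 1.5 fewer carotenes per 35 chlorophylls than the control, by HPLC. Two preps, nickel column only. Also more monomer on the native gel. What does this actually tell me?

It suggests the knockout's preps are short of carotene (about 14% of the usual 11), but not that the subunit binds it. The likely explanations are:

- Loosened cores lose carotene during purification, especially as monomers, since several carotenes lie near the dimer interface.
- The column captures a different mixture, including assembly intermediates or contaminating PSI.
- The control carries more loose carotene through the column, which HPLC counts along with integral pigment.
- Carotene is already missing in vivo.

Separate monomers and dimers by sucrose gradient or size exclusion, then compare like with like by HPLC, ideally from three independent preps per strain. Check for about 35 chlorophylls per two pheophytins, since extra chlorophyll mimics carotene loss.

If the gap disappears, it reflected the mixture or loose pigment. If knockout dimers still lack carotene, run both strains through another gentle gradient, since carryover can repeat in every prep. If the gap holds steady, the subunit probably stabilizes binding, particularly if it neighbours a carotene in the structure. A gap that grows with longer detergent washing points to purification loss.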